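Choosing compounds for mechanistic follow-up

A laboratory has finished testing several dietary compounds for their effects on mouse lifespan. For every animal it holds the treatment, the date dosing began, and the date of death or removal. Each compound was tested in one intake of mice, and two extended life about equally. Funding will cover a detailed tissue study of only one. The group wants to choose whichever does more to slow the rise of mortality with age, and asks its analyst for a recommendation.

Such records arise from animals that share a period of time, a chow supply and a housing routine, any of which may influence when deaths occur. Ranking compounds by the slope of the Gompertz hazard, h(t) = a·exp(bt), can therefore reward a peculiarity of one intake. Because log HR(t) = Δlog(a) + Δb·t, a higher fitted baseline forces a flatter slope for a given benefit. Even a highly significant flattening may disappear while the hazard ratio replicates.

If the choice must rest on slope, first test both compounds in an independent cohort. Fit each cohort separately, counting time from the start of dosing. For each compound, compare cohorts using z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), and repeat for Δlog(a). Credit a compound with slowing demographic aging only when its slope effect recurs in direction and size.

If the decision cannot wait, choose on Cox hazard ratios, survival curves and practical merits, and design the tissue study without assuming slower aging. Evidence on how often these splits fail is thin, so replication is the way to find out for these compounds.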